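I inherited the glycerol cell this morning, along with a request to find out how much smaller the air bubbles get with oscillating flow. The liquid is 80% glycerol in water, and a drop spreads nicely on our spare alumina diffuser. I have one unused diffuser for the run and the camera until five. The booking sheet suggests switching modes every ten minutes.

Would switching back really restore my control? Probably not. With a thick, wetting liquid, pulsing can leave steady bubbles about a third smaller for thirty minutes, maybe until I dry the diffuser. That would make the oscillator look weaker than it is.

I'll tune it disconnected and film all my steady clips first (mean diameter S). Then I'll film the oscillating clips (O) at matched outlet flow and report 1 − O/S. I can't be sure glycerol behaves this way, so I'll finish with a separate steady hour and compare it with S.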